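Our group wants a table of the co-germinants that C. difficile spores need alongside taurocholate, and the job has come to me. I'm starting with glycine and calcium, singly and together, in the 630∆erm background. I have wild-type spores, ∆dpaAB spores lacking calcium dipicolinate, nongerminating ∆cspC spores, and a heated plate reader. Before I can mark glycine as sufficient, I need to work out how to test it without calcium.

The whole table turns on what I mean by "without." Taurocholate and glycine germinate these spores with no calcium added, and ∆dpaAB spores respond too, only more slowly. EGTA inhibits both strains, beginning at about 2–10 µM. If I put it in the glycine wells, I could end up listing calcium as a required co-germinant on evidence that cannot show that. Chelation removes the traces carried by reagents and spores, disrupting everything that depends on them.

First, I'll base the table on ∆dpaAB, because calcium released by wild-type spores stimulates their neighbors.

Second, I'll use ordinary 50 mM HEPES and 100 mM NaCl, pH 7.5, at 37°C, with 0.2% taurocholate. The wells will get no co-germinant, 50 mM glycine, a CaCl2 series, or glycine plus CaCl2. Calcium as the sole co-germinant takes about 2–5 mM for a half-maximal response, so the series must cover that range. I won't reduce the glycine, since that can hide the response.

Third, I'll expect just a 10–15% OD600 decline in an hour with glycine. I'll run ∆cspC alongside to account for settling, and confirm weak responses with a SleC cleavage blot or time-lapse microscopy.

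Fourth, I'll give depletion its own wells, all with taurocholate and glycine. After finding the lowest EGTA dose that largely blocks germination, I'll compare no addition, EGTA, equimolar CaCl2, and both. For ∆dpaAB, 5 µM EGTA largely blocks, matching CaCl2 restores germination only partly, and that much CaCl2 without EGTA adds no stimulation. This asks whether a trace metal is needed at all. Calcium might act as a cofactor after sensing, or traces might signal with glycine, so I won't claim that calcium itself is dispensable.

Finally, I'll head the glycine column "no added calcium." If ∆dpaAB germinates there, I'll enter glycine as working with neither added calcium nor the store.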